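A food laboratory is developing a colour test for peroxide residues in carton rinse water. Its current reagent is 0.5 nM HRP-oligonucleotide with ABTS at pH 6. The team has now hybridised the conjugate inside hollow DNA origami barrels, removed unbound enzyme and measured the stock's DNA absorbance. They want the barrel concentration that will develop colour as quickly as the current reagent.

The stock concentration counts DNA barrels, whereas colour comes from working enzyme. Suppose each barrel carries an average of n enzymes, each turning over at rate k′. At barrel concentration C, the rate is nk′C. Free conjugate at concentration E gives kE. Equating them yields:

C = E/r, where r = nk′/k.

Simply using 0.5 nM assumes r = 1. Yet open tubes at pH 5 can have r near 0.2 with oPD, and lower with TMB, while well-filled closed cages can reach nine or ten times free turnover with ABTS at pH 7.5. The evidence is mixed and the cause untested, so these barrels need measuring.

Run 0.05–20 nM barrels from independent loadings beside 0.5 nM conjugate mixed with empty, non-capturing barrels. Match buffer, ABTS and peroxide. Check carryover by loading and purifying barrels without capture strands. From blank-corrected initial slopes in the linear range, calculate:

r = (barrel slope/C) / (free slope/E).

Use 0.5/r nM and confirm the colour at reading time. Because r already contains n, make no further occupancy correction.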